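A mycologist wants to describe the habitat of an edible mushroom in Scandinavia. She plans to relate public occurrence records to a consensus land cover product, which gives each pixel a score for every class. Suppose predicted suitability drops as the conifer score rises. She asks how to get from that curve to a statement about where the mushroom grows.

Map each pixel's maximum class score, excluding open water, beside predicted suitability. Consensus scores merge several maps. Agreement on uniform cover yields one high score, while disagreement or mixed cover spreads scores among classes. A low conifer score is therefore ambiguous, and a low maximum locates uncertain or mixed pixels. For Southeast Asian invasive herbs and shrubs, suitability mostly falls as contrasting scores rise, on visual evidence alone. For fungi, assume neither outcome. If suitable sites visibly cluster at low maxima, report high suitability in uncertain or mixed cover and omit conifer avoidance.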